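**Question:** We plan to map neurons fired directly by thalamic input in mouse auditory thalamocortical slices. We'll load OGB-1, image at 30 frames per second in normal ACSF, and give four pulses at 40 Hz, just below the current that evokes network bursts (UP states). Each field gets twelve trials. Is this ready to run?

**Best answer:** Not yet, because one gentle input decides who counts as responsive. Anything with a higher threshold will look incapable of responding. Embryonic neurons can likewise seem indifferent to stripes of a guidance protein, yet gather on stripes five times as concentrated.

Your dose is the current, so expect an undercount. Limited evidence suggests that UP states in these slices often start at lower currents than direct spiking, so avoiding them loses your targets too.

Find a current that reliably evokes UP states in normal ACSF, then wash in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Map there, once you've confirmed that the bursts are gone and the early field potential is unchanged.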